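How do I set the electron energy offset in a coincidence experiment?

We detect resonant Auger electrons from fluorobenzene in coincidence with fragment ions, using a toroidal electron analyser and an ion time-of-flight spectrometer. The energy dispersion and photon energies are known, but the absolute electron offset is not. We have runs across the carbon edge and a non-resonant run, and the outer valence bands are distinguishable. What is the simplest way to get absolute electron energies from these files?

Best answer:

Use whichever valence band looks most nearly the same on and off resonance. Most people reach for the first band's origin because its energy is so well known, but nuclear motion in the core-excited molecule can reshape that band until the origin cannot be picked out. This happens in the molecule, so it affects your instrument too, and better resolution need not cure it. Lining up onsets or fitting the non-resonant progression is unreliable for the same reason. Expect a misassignment to put your electron energies one to a few tenths of an eV too high.

Work with all detected electrons, since selecting a fragment can itself change a band's shape.

1. Put the non-resonant run on a binding energy scale. The adiabatic origin is fine for this, provided you can locate it.
2. Match resolutions, then compare every isolated participator (one-hole) band with its non-resonant version in every run. Slide and rescale freely, because only shape matters.
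3. Keep the band with the smallest change and a peak you can always recognise. This choice matters most. Watch the counts, as orbitals with little density on the excited atom give faint bands.
4. Look up that same peak in your non-resonant run and call its binding energy BE_ref. Don't give a maximum the adiabatic value unless they coincide.
5. Find its position KE_ref in each run and calculate Δ = (hν − BE_ref) − KE_ref. Add Δ to every electron energy in that run, including the ion-selected events.

As a test, graph Δ against hν for runs sharing analyser and extraction settings. If you see the absorption profile, suspect that your peak is shifting. Also make sure a reshaped band has nothing below its adiabatic binding energy except broadening and hot bands. Carry the precision of BE_ref and any remaining distortion into your errors.

I can't predict your best band, since the evidence is qualitative and covers just one molecule. Redo the comparison whenever you change sample or edge. A clearly surviving origin is fine. If all bands deform, you need calibrant gas or off-resonance data at identical settings.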